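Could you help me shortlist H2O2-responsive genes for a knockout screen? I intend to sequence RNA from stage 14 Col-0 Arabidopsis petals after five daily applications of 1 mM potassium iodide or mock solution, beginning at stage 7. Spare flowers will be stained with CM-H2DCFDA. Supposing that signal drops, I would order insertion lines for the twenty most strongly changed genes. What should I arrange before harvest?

Reserve flowers for a superoxide stain too, because the meaning of your gene list depends on it. Repeated potassium iodide (KI) raises the dihydroethidium (DHE) superoxide signal in mature Arabidopsis petals, although the evidence is unmeasured images of that one dye. Labs differ on the direction, with staining falling in ROS-overproducing mutant or pathogen-exposed roots. A peroxide drop alone therefore cannot identify your genes as H2O2-responsive.

Split each mock and KI harvest three ways:

1. Freeze one portion for RNA.
2. Stain another with 10 µM CM-H2DCFDA for 30 minutes and wash three times.
3. Stain the last with 40 µM DHE for 30 minutes.

Use 50 mM PBS, pH 7.4, for staining and washing. Compare matching epidermal regions from several plants at fixed settings.

On your schedule, expect weaker peroxide fluorescence and stronger DHE fluorescence. Confirm the DHE shift with nitroblue tetrazolium and report both changes. Then order your twenty lines as KI-responsive candidates, without favoring peroxide-related annotations over superoxide-related ones.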